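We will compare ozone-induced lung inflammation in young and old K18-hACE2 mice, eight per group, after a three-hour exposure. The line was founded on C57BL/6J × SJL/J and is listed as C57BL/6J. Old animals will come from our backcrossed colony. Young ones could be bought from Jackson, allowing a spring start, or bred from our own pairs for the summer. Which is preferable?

Review: The first option relies on one strain designation to make two breeding populations equivalent. When a line starts out mixed, separately maintained branches can retain different ancestral alleles while their paperwork stays identical.

In your mice, the redox gene Nnt could differ in this way. C57BL/6J carries a deletion, whereas SJL/J does not. Your backcrossing favours the deletion, so you might compare mostly deficient old mice with young carriers. Any effect of that difference, or of other background genes, would be credited to age.

I favour breeding both groups, although that alone is insufficient. Whole cohorts of Jackson-derived K18-hACE2 mice can carry intact Nnt, probably inherited from the founders, and repeated backcrossing can still leave a colony uneven. Genotype every animal by a PCR that detects both alleles before calling it deficient, including any you purchase. Then tabulate genotype against age and source. Include it as a covariate if it varies independently of age, and report the comparison as confounded if the two coincide.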